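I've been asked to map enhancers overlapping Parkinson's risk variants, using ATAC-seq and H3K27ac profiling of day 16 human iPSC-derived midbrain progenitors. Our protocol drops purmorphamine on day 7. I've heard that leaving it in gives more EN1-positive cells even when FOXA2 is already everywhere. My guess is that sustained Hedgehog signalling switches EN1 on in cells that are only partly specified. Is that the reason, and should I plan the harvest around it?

I can rely on the effect in at least one human line: continued purmorphamine brings EN1 up to about half the cells on day 13, well above early withdrawal, while FOXA2, LMX1A and OTX2 hold steady. My explanation is only a possibility. The drug might simply advance a rise that time and late WNT stimulation would deliver anyway.

I need to plan for it in either case. Bulk chromatin profiles average over whatever I harvest, and FOXA2 won't warn me that most cells lack EN1.

I'll first stain our normal harvest for all four markers, and keep the protocol if EN1/LMX1A co-expression is high. If EN1 is the only weak one, I'll run sister wells differing solely in purmorphamine, either stopped on day 7 or held at 2 µM throughout patterning. My readout will be double-positive cells per total nuclei on day 16.

Without a gain, I'll retain day 7 withdrawal and work on the CHIR99021 boost for any remaining deficit. With a gain, and no loss of FOXA2 or OTX2, I'll confirm it twice more and make the libraries from extended cultures.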